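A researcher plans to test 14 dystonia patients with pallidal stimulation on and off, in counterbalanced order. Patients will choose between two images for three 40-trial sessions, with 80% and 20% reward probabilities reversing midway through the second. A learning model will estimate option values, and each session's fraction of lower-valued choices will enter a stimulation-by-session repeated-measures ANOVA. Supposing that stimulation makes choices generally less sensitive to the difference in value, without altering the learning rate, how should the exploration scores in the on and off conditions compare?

Your score counts how often a patient picks the image that the model currently values less. Under the usual softmax rule, that probability rises towards one half as sensitivity to the value difference falls. As a rough illustration, with a value gap of 0.4, halving the inverse temperature from 5 to 2.5 raises lower-valued choices from about 12% to 27%.

One complication is that choices determine what patients learn, so the value gaps need not be identical even with the same learning rate. A less selective patient samples the poorer image more often and keeps its value more current. To cancel the effect in that example, though, the gap would have to double. With the same 80% and 20% payoffs in both conditions, that is unlikely, and extra sampling should only modify the size of the difference.

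The reversal could also blur the score. For a while after the swap the estimated values lie close together, so choices approach chance in both conditions and small fitting errors can change which image counts as lower-valued. This affects a limited stretch of trials, as does initial learning, and should dilute the contrast there without reversing it. Because the score uses learned values, persisting with the formerly better image is not automatically counted as exploration.

You should expect higher exploration scores with stimulation on than off, in the same direction across all three sessions. In the ANOVA this would appear chiefly as a main effect of stimulation, provided the change is large enough to detect in 14 patients. The gap may be somewhat smaller in the reversal session, but your hypothesis does not require an interaction. The increase would reflect more random, less value-guided choice, and should be accompanied by a lower fitted inverse temperature on stimulation.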